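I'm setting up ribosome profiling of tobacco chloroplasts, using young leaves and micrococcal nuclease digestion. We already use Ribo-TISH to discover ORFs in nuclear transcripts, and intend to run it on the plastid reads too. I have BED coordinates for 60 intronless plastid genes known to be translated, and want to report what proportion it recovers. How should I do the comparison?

You'll have to turn degrees of agreement between two intervals into a yes or no, and that choice can govern the answer. Wherever slight contact qualifies as a match, finding a sliver of something gets recorded as finding all of it.

Your caller was developed for eukaryotic cytosolic ribosomes, while plastid translation resembles that of bacteria. On bacterial data it mostly returns slivers lying within genes. That is grounds for suspicion in chloroplasts, though no more than that. If it happens, accepting any overlap would exaggerate your proportion. So would the tempting alternative of matching stop codons, since even the shortest in-frame call shares its gene's stop.

Make length part of the definition. With coding-region coordinates, run:

`bedtools intersect -u -s -f 0.7 -r -a genes.bed -b calls.bed | wc -l`

This counts each gene once, provided that it and a same-strand call cover at least 70% of each other. Divide by 60. Then substitute 0.01 and 0.9 for 0.7, and report all three proportions. Close agreement would suggest that lengths are about right. If there's a large gap, you have few enough genes to view every discrepant one and see whether its calls are truncated.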